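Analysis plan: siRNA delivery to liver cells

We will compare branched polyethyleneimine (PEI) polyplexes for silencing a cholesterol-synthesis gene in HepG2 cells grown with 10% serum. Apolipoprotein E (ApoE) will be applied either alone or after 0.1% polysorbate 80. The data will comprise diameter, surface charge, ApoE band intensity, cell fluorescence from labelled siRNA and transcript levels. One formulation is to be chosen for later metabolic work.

Selection will rest on uptake and silencing. Band intensity, diameter and charge will be reported only as descriptions. In serum-free glioma cells, the polysorbate route eliminates uptake while giving PEI particles more ApoE and nearly unchanged size and charge in buffer. A ranking built on those properties can therefore put an inactive preparation first. Whether the block extends to liver cells in serum is unsettled, so we will test it in our own medium.

The comparison will have five arms: free siRNA, untreated polyplexes, and polyplexes with ApoE, polysorbate or both. The polysorbate-only arm will reveal any effect of the surfactant itself. Fluorescence will be read by flow cytometry after trypan blue quenching and expressed relative to untreated polyplexes, with free siRNA marking the baseline.

Transcript levels will be compared with matching scrambled controls. This is essential because PEI can enter cells without producing clear knockdown.

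Direct ApoE addition will be the default coating. Polysorbate will be rejected if it shifts uptake toward baseline, and ApoE will be adopted only if it improves silencing over untreated polyplexes.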